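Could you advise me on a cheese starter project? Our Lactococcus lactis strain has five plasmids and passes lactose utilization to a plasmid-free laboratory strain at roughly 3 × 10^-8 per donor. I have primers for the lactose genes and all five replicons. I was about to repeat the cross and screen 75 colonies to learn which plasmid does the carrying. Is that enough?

Yes, but spend them as 25 each from three counterselectable recipients of different lineages, mated in parallel with the same donor cultures. With transfer this rare, you may be selecting rearranged plasmids, and the recipient can decide which ones you recover. Extra colonies from one strain cannot correct that. Reports of this effect are mixed, so see whether your three sets differ.

Then electroporate each product type into one plasmid-free host and cross again. Much higher transfer suggests a rare rearrangement followed by efficient conjugation, while none suggests a missing helper.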